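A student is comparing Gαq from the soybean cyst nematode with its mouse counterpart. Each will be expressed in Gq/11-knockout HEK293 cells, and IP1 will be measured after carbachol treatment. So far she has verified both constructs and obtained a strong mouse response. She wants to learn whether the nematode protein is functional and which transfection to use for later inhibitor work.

IP1 production requires Gαq both to fold and to couple to a receptor. As a plausible but unproven model, write the response as S = k × F × C, where F is folded protein and C is coupling, with detection limit L.

For mouse Gαq, S already exceeds L. For a nematode protein, F and C may both be low. Suppose RIC-8A multiplies F by a, and extra M3 multiplies C by b. Then S, aS and bS can all lie below L while abS lies above it. Testing additions singly would reject two necessary ingredients.

She should therefore begin with 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3, 2.4 µg vector and 24 µg polyethylenimine per 2.8 million cells. After 48 hours, she should titrate carbachol up to 100 µM in LiCl buffer, taking stimulated minus unstimulated IP1.

Evidence is limited and differs across laboratories, so she should test all four combinations against matched controls lacking Gαq, accepting only dose-dependent responses above control across three independent transfections.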